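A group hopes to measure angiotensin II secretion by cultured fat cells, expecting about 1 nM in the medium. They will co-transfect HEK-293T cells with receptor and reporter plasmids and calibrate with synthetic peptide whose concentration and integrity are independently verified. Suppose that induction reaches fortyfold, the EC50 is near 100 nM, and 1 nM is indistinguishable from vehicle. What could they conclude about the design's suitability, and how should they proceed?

Model answer: A weak or degraded standard would be most people's first suspect, but the peptide has been verified.

The important limitation is that a property of the circuit is being inferred from cells that received it in widely differing amounts. A bulk reading merges cells with too little of a component, cells with a useful amount and cells with an excess. It need not resemble the curve obtained when expression is more even.

Here the unevenly supplied component is the receptor gene. Its variable copy number is the likely, though unproven, reason that this sensor can appear over two orders of magnitude less sensitive after transient co-transfection than after integration. Fortyfold induction is no reassurance, since it describes only saturation. The group could conclude that these transient cells miss 1 nM, but not that the design does. Abandoning it might discard an adequate sensor.

They should integrate at least the receptor and measure the EC50 again before deciding on amplification. Optimising plasmid amounts is no substitute, as the cell-to-cell variation remains. A selectable Sleeping Beauty transposon and about ten days of selection give a pool that can be tested without cloning. They should supply the reporter, apply vehicle and 1 pM to 10 µM peptide for 24 hours, and run transient and receptor-free cells alongside. Amplification is justified only if stable cells fail to give graded responses around 1 nM, in fat-cell medium, above the vehicle mean plus three standard deviations.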